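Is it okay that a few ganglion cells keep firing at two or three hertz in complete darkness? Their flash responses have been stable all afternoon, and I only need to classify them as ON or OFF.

Yes, that's normal. Many healthy ganglion cells fire at a few hertz or more in darkness, and stable flash responses all afternoon are a good sign that the retina is fine.

Go ahead and classify them against their own baseline. Use 10 to 20 repeats of a light step lasting one or two seconds, with a few seconds between steps, so that onset and offset responses are clearly separated. ON cells increase their firing at onset, OFF cells at offset, and any that do both are ON-OFF. The background firing actually helps, because a pause during the light supports an OFF classification.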